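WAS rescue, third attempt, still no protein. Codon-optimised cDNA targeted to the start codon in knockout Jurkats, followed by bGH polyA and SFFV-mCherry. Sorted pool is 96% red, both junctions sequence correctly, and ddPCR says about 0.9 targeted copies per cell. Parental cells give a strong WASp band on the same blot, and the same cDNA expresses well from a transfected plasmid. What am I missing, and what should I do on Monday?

My best bet is that SFFV-mCherry is suppressing your cDNA. A strong promoter just downstream may shut down the native one, even with a polyA between them. Red cells only prove SFFV works, and your plasmid test presumably bypassed the WAS promoter. This varies by locus, so it needs testing, and the intronless cDNA may also express poorly there.

On Monday, order two guides to excise SFFV-mCherry, sparing the bGH polyA. WASp returning in cells that lose mCherry would implicate the cassette. Meanwhile, run RT-qPCR on DNase-treated RNA with no-RT controls, using the shared 5′ UTR to compare with parentals and codon-specific primers to confirm the transgene. Also long-read sequence the whole allele, including the promoter, since correct junctions can hide concatemers, internal deletions or damage from the original knockout.

If the allele is intact but RNA is low, rebuild as cDNA without its stop codon, P2A, mCherry, WPRE and polyA, with no internal promoter, so red should track WASp. Confirm that by intracellular staining. Add an intron if excision didn't help. If RNA is normal, check the Kozak context and look for upstream ATGs.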